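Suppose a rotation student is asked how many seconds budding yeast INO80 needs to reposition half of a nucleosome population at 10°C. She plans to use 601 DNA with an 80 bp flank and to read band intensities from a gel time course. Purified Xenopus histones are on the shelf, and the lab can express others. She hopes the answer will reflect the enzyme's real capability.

Question 1: What would the histones on the shelf do to her answer?

They would make the half-time roughly fifty times longer than on yeast nucleosomes, the enzyme's natural substrate.

Question 2: Would replacing only H3 be enough?

It would not. Yeast H3 speeds sliding about sevenfold, and yeast H2A–H2B multiplies that by about seven again.

Question 3: What should she assemble?

She should combine yeast H2A, H2B and H3 with the shelf's Xenopus H4, which gives rates within twofold of fully yeast nucleosomes, and measure her half-time on that substrate.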